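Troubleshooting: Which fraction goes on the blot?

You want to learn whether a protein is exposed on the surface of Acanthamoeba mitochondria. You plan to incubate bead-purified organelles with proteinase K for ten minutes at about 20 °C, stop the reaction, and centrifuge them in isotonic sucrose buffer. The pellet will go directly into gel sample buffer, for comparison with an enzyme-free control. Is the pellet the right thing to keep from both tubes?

The deciding detail is that this spin takes place in plain sucrose buffer. Treated mitochondria still sediment through it, so keeping the pellet is right for both tubes.

Proteinase K does affect recovery when bead-purified Acanthamoeba mitochondria are afterwards separated on isotonic Percoll steps. There the main band forms at 35%/50% instead of 25%/35%, and someone drawing from the familiar level would miss it. Your procedure has no gradient and hence no interface to choose. It needs no added Percoll cushion.

At the end of the incubation, chill both samples and bring them to 0.5 mM PMSF to inhibit the protease. Dilute each with two volumes of cold isotonic buffer supplemented with inhibitors and 1 mg/mL bovine serum albumin. Centrifuge for 6 minutes at 12,000 g, then lift off the supernatant without disturbing the sediment. Give the control the same warming, solutions and spins, so that differences between lanes reflect the enzyme.

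Dissolve the two pellets in sample buffer and load equivalent portions side by side, as planned.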